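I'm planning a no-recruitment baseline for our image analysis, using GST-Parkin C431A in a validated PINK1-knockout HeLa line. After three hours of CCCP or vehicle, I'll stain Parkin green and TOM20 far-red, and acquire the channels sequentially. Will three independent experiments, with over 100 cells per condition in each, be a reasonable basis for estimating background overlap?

Most people would ask about bleed-through, but sequential imaging of such widely separated dyes deals with that.

More interesting is your use of a tagged mutant as a negative, since an attachment can supply interactions that make up for a defect. Replication would only repeat that bias. GST forms dimers, and ordinarily allows inactive Parkin to collect on depolarized mitochondria without amplifying its own docking sites, probably because each molecule caught by phospho-ubiquitin holds another. That would inflate a baseline.

But the rescue needs some phospho-ubiquitin to start from, and PINK1 is the kinase that makes it. Your cells have no PINK1, so the dimers have no such foothold. Keep the construct and your three experiments. Calculate overlap per cell, summarize each experiment separately, and use the CCCP-treated wells as the baseline for treated samples.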